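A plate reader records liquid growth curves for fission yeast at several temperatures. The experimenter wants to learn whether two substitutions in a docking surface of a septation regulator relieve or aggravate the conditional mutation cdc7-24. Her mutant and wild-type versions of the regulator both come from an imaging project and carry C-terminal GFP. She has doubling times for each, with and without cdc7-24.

Most people would first compare the two GFP strains carrying cdc7-24.

1. Why is that insufficient?

GFP might alter only the mutant protein, even making a suppressor look like an enhancer while the control grows normally.

2. What should she do?

She should introduce just the two substitutions at the native locus, sequence the whole gene, cross again, and compare untagged doubles with single-mutant siblings across temperatures.

3. Must her original curves be misleading?

No. The warning comes from one budding yeast allele. Measuring both versions with and without GFP would settle her case.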